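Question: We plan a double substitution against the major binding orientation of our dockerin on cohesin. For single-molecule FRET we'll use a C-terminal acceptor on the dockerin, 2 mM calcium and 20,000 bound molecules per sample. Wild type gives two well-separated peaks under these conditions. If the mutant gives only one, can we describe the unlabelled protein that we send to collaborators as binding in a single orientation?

Best answer: Most people would ask whether you had undersampled, but 20,000 molecules are ample to reveal a substantial second peak.

My concern is that a twice-altered molecule is speaking for a once-altered one. Attachments bring bulk and stickiness of their own, which can change which contacts win. In RNA work, a capture handle built into a small-molecule probe can collect enough bystander RNA to obscure the real target, probably because the handle or its linker binds weakly.

Your attachment is the acceptor, whose surroundings change when the dockerin turns round. If it penalizes the orientation that you are mutating against, you will credit the substitutions with the work of both, and your collaborators will receive a protein that still binds both ways.

So you could conclude only that the labelled mutant shows one orientation. Even a terminal dye can make a weak mutation resemble a knockout while wild type keeps both peaks. Without dye, the targeted fraction could lie anywhere from near zero to almost its wild-type majority.

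Measure labelled and unlabelled mutant by single-molecule pulling, ideally with both forms of wild type. Use site-specific tethers, keep only traces in which a marker domain on each partner unfolds, and assign orientations from whole traces. Send your collaborators the unlabelled fraction.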